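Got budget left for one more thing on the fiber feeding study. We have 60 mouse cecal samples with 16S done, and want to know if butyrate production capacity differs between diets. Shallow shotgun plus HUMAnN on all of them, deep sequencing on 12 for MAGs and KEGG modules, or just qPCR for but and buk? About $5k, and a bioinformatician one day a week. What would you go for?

I'd do shallow shotgun on all 60. Your question is a comparison between diets, so replication matters more than genome detail, and 12 samples would leave little power once you account for cages.

Aim for about 5 million 2x150 read pairs per sample, using your existing DNA if possible, plus a blank and a mock community. You have roughly $80 per library including sequencing, which is plausible but tight, so get quotes first. Cecal contents usually have modest host DNA, but if your samples include tissue, pilot a few.

The catch is that HUMAnN's default references cover mouse gut organisms unevenly, and its pathway totals can miss butyrate producers. After trimming and removing mouse reads, I'd map to a mouse catalog such as MGBC or CMMG and sum the abundance of genomes carrying the butyrate pathway, including a terminal step through but or ptb and buk. That context matters because both but and buk have relatives with other substrates. Make this your primary outcome, with HUMAnN as a secondary view and cage as a random effect. Allow roughly six to eight of your bioinformatician's days.

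I'd choose qPCR only if the quotes come in too high or analysis time disappears. It's cheap, but degenerate primers miss some producers, and many were designed around human gut strains. Deep sequencing is better if your real aim becomes describing the particular uncultured organisms that respond to fiber.

Before ordering, spend a day running PICRUSt2 on the 16S data for a rough preview, and check whether you have frozen cecal contents left. Gene abundance can stay flat while butyrate production changes with substrate supply, so measuring short chain fatty acids by GC, typically from 20 to 50 mg, would be worth sacrificing some sequencing depth.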